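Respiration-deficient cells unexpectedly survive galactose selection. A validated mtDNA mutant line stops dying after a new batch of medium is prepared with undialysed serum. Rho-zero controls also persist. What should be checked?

The likeliest cause is glucose in the undialysed serum. At 10%, fetal bovine serum typically adds around 0.5 mM, enough to sustain sparse respiration-deficient cells, especially with regular feeding. It also supplies some pyruvate and uridine. Persistence of the rho-zero controls points to the medium and argues against reversion of the mutant.

Check the following, in order:

1. Replace the serum. Remake the medium with glucose-free DMEM, 10% dialysed serum, 5 to 10 mM galactose and your usual glutamine, keeping pyruvate and uridine as they were when selection worked.
2. Check the other ingredients. Low-glucose DMEM, which contains 5.5 mM, is easily mistaken for glucose-free, and galactose can contain glucose, so use a high-purity grade. Measure the complete medium with a sensitive glucose assay, as handheld meters are unreliable at this level and some also detect galactose. Much more than 1 mM suggests a source besides serum.
3. Look for carryover or a change in handling. Wash twice with PBS before switching, and match the previous seeding density and feeding schedule, since each feed with undialysed serum replenishes glucose.

To separate these in one plate, grow wild-type, mutant and rho-zero cells in the suspect medium, fresh medium with dialysed serum, that same medium plus 0.5 mM glucose, and normal high-glucose medium. Count viable cells daily for four or five days, avoiding MTT or resazurin because they depend on metabolism. If dialysed serum restores killing and added glucose prevents it, you have the explanation. Wild type should grow throughout, although more slowly on galactose.

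If the cells survive even in verified glucose-free medium, test both lines for contamination with respiring cells, using mtDNA qPCR for the rho-zero line and mutant load for the other, and thaw early stocks. Repeat any selections made with the suspect batch, as their survivors cannot be assumed to respire.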